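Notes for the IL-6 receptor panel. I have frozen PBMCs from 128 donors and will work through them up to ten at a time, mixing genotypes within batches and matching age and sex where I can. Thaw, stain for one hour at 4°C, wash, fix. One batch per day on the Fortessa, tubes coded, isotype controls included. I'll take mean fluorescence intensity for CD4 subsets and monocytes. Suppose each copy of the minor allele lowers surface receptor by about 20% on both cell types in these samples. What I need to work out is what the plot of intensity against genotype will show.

Your plot will follow receptor abundance provided that the other contributions to intensity are similar across genotypes. Day-to-day changes in thawing, staining and the Fortessa are the obvious concern over 13 or more batches. To hide or reverse a 20% step, they would need to be large and aligned with genotype. Because you mix genotypes within batches, they should mainly add scatter, which a batch term will reduce.

Background cancels less neatly, because autofluorescence and nonspecific binding add to the signal, especially on monocytes. If background were a quarter of the major homozygotes' reading, true levels of 100, 80 and 64 would appear as 100, 85 and 73. That flattens the trend but preserves its order. Your isotypes allow an approximate correction for each cell type.

If the allele changes the protein, it could also alter antibody binding. That would require an effect on the epitope, which is unlikely for the common Asp358Ala stalk variant with an antibody against the outer domains.

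You should therefore see a downward staircase in both CD4 subsets and monocytes, with major homozygotes highest, heterozygotes intermediate and minor homozygotes lowest. After background subtraction, expect roughly 100, 80 and 64%, with somewhat shallower steps in raw intensity. Individual donors will overlap, but the trend should be clear with 128, provided that minor allele carriers are well represented. Plot each cell type separately and fit log corrected intensity against allele count, with batch, age and sex included. The natural-log slope should be about −0.22 per allele.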